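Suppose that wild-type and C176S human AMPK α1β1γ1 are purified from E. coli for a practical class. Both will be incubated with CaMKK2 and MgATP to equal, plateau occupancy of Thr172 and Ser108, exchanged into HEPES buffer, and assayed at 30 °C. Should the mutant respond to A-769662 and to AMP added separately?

A point mutant may lose functions besides the intended one, because they share components. Thus, ATG2A mutants built to block lipid transfer can also tether membranes badly, confusing the two contributions. Such confusion requires the second defect to be present during the measurement.

Straight from bacteria, it would be. C176S lacks the β1-Ser108 autophosphorylation that stabilises the drug pocket in about 60% of wild-type, and should respond poorly to A-769662 alone. But the mutant remains activatable, and this protocol brings both proteins to the same phosphorylation state. Expect it to respond to each activator separately. Run the assay as written, dividing each activated rate by that protein's rate without activator.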